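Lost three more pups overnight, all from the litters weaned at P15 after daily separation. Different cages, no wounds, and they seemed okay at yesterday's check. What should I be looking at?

My best bet is dehydration and underfeeding, compounded by cold. At P15, pups are only starting to eat and drink independently, and separated ones may be behind. Call the vet today, pause further early weaning and separations, and report the deaths as your protocol requires.

Weigh and examine every survivor now. Any that are cold, hunched, skin tenting or losing weight need immediate attention, with warming before feeding, fluids as the vet directs, and euthanasia if they meet your endpoints. Then work through these causes in order.

1. They may not be eating or drinking enough. Look for flat or falling weights, tented skin and few droppings. Put hydration gel and fresh wet mash made from complete chow on the floor, ideally with milk replacer, and check that every sipper flows and is reachable. If they've had only recovery gel, check its composition, since some are low in protein, fat and vitamins, and mouse pups can grow poorly on them.

2. They may be getting cold overnight, especially in small groups in ventilated cages. Look for tight huddling and cool bodies, and check room logs and bedding dampness. Keep littermates together with plenty of nesting material and a regulated heat pad under half the cage.

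3. They may be too small to wean. Compare the dead pups' weaning weights with the survivors'. For mice, I'd be wary below about 7 g. Ask about returning small ones to their dam if she's still lactating, watching that she accepts them.

4. Infection is less likely, but moves up if there's diarrhea, bloating or illness in normally reared litters. That calls for isolation and diagnostic testing.

The quickest discriminator is a necropsy today, so refrigerate the bodies rather than freezing them. Empty stomachs and depleted fat point to failed intake. Deaths within three days of weaning would fit too.

For the next cohort, offer mash several days before weaning, move to P17 or P18 with a minimum weight, and add an evening check. If losses continue, keep the separation and wean at P21. Record deaths by group, since losing the smallest pups biases your results. Log any rescue feeding as a treatment change, because it can also affect corticosterone.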